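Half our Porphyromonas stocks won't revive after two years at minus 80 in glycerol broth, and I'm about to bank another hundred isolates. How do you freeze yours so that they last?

I'd freeze very dense suspensions of young cells in single-use vials. Old cultures, thin suspensions, oxygen exposure and repeated thawing are the usual reasons Porphyromonas stocks fail.

- Harvest pure growth from blood agar with hemin and vitamin K1, usually at 3 to 5 days, without waiting for it to turn fully black.
- Suspend it to at least McFarland 4 in pre-reduced Brucella broth or BHI with 15% glycerol, 5 µg/mL hemin and 1 µg/mL vitamin K1. Sterile 10% skim milk or defibrinated blood is a good alternative for poor survivors.
- Working anaerobically, fill three or four gasketed cryovials per isolate and freeze promptly at minus 80, away from the door.
- Keep an untouched master in a second freezer. Use vapour-phase liquid nitrogen or freeze-drying for anything irreplaceable.
- Revive one vial per isolate after a week, before discarding the plates, then check a sample yearly.

Before banking the hundred, see whether the failures share a rack, batch or history of thawing, and try your recovery medium with a healthy strain.

For the old stocks, thaw quickly and put a heavy inoculum onto fresh, pre-reduced blood agar and into supplemented chopped meat broth. Give them 14 days, since injured cells can be very slow to appear.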